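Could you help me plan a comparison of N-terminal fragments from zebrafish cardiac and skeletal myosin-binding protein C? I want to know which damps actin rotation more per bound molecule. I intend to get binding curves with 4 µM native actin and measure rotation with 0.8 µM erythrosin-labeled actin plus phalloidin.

Move your binding assay to the rotation conditions. Pellet each fragment with 0.8 µM labeled, stabilized actin throughout your titration, keeping buffer and temperature identical and enlarging the volume for measurable pellets.

Curves from concentrated native actin overpredict binding under such conditions about twofold for one human cardiac fragment, yet hold for a longer one over its effective range. An error like that could masquerade as an isoform difference. Whether fish fragments share it is unknown, so measure both, and compare their damping at equal measured numbers of molecules per protomer.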